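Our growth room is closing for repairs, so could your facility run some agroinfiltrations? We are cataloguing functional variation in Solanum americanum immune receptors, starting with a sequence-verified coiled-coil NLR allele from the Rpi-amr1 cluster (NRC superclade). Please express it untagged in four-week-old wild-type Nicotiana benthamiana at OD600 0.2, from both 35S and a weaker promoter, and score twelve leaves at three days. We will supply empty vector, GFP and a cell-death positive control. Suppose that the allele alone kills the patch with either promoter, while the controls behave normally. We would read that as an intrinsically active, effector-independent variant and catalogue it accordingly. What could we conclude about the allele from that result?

If this allele is intrinsically active, I expect death with both promoters and normal controls, just as described. I need to work out whether a normally regulated receptor could do the same.

Overexpression is the first possibility. The weaker promoter makes it less likely, although it may still exceed native levels. There is no tag to disturb autoinhibition, and the sequence is verified. Healthy empty-vector and GFP patches exclude damage from infiltration alone, and twelve leaves are enough for a clear phenotype.

But the allele is never really alone in this assay. I would be putting a S. americanum receptor among another species' proteins, with Agrobacterium present. As a probable sensor, it would signal through N. benthamiana NRC helpers. It could recognise a native protein there as though it were an effector, be mismatched with a partner, or lack a regulator that restrains it at home. A bacterial trigger is also possible, though I think it less likely. Each could kill with either promoter and leave every control normal, since none of the controls contains the receptor.

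Would an NRC knockout or a P-loop mutation separate these explanations? No, I would expect either to suppress both triggered and spontaneous signalling. Host background is the more useful variable. If this allele came from a healthy plant that expresses it, that would already argue against unconditional activity, but I have not been told that.

The discriminating experiment is expression in S. americanum, ideally in an accession lacking the allele, with the same controls to show that expression and death are detectable. Survival would point to something specific to N. benthamiana, while death would strengthen the case for autoactivity.

I would run the infiltrations and catalogue the result as "causes cell death in N. benthamiana without a co-delivered effector". I would withhold "intrinsically active" pending that native-species test.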